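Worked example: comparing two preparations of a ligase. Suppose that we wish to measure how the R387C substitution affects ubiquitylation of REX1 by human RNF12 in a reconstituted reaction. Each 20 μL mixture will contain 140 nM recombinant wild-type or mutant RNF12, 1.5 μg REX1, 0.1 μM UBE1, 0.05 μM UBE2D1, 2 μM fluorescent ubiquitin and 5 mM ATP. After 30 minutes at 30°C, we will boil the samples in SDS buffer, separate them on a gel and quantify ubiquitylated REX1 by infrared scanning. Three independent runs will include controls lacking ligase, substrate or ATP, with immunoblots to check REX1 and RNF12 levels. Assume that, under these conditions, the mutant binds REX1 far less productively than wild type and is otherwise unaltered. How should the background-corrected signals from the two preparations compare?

Let's start with what makes the signal. UBE1 activates fluorescent ubiquitin and passes it to UBE2D1, and RNF12 brings that loaded E2 together with REX1. Our mutant handles the E2 normally but engages REX1 poorly, so we expect fewer transfers to REX1 per minute.

Could a 30-minute endpoint hide that difference? We have roughly 1 to 2 μM REX1, depending on its tag, and only 2 μM ubiquitin, so wild type could begin to exhaust the supply and let the mutant catch up. Plentiful substrate could also partly compensate for weaker binding. But to erase the difference, the mutant would have to approach the same ceiling as wild type. With only 50 nM E2, and productive binding stipulated to be far poorer at these very concentrations, that is unlikely. We might compress the gap, but we should still see it.

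Next we ask whether all the fluorescence belongs to REX1. RNF12 also ubiquitylates itself, the mutant should retain that activity, and those products could overlap the REX1 ladder. To mislead us, they would have to replace most of the lost signal without being recognised. Our no-substrate lanes show where they run and roughly how bright they are, and the REX1 immunoblot identifies the shifted substrate. The subtraction may be imperfect, because REX1 can compete with self-modification, but it is unlikely to conceal a large defect.

So we expect the background-corrected ubiquitylated REX1 signal to be substantially lower with R387C than with wild type. The mutant should give a fainter ladder and leave more REX1 unmodified, with comparable RNF12 input and self-ubiquitylation preserved. The no-ligase and no-ATP lanes should show essentially no modified REX1. We can read the ratio as reduced REX1 ubiquitylation under these conditions, though it need not equal the fold change in binding.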